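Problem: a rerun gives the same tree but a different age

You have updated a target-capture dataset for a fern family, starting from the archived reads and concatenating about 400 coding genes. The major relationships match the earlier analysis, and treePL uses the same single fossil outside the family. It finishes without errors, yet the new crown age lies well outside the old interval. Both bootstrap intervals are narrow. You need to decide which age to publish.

Re-date the family under several alignments and sample filters before trusting either number. Processing alone can move an age by a quarter, a half or more. Extra bootstraps will not settle the matter, because resampled sites or genes all come through the same pipeline. Matching relationships do not settle it either, because dates rest on relative branch lengths.

1. Rebuild the earlier pipeline as a baseline. Then align one fixed set of loci and samples by two or more sound methods, including one that is codon-aware.
2. Subject every alignment to lenient, moderate and strict filters, such as 15%, 50% and 80% of genes present per sample. Suit these to your recovery, and never drop the ferns that define the crown or calibrated node.
3. With the fossil constraint unchanged, recompute branch lengths, choose smoothing by cross-validation and date the bootstrap replicates of each dataset.
4. Run any plastid and mitochondrial data as separate analyses. Give little weight to slowly evolving mitochondrial genes with spotty recovery.
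5. For runs whose intervals miss each other, divide crown depth by calibrated node depth, in substitutions per site. This ratio times the calibration age approximates the crown age. Look for poorly aligned outgroups and unusually long terminal branches that could explain the difference. Switch processing steps singly, and check again using only shared taxa to separate out the effect of sampling.
6. Test different calibration ages and clock models on the youngest run, the oldest run and the one with the best data.
7. Publish a table of all estimates and intervals. Favour one for its data quality, but put the span of defensible results first, described as a sensitivity range rather than a 95% interval.

The evidence for shifts this large is narrow and concerns a lone deep calibration. It does not show that the aligner is responsible or that the newer age is correct. Expect smaller shifts if you can bracket the crown closely with fossils.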